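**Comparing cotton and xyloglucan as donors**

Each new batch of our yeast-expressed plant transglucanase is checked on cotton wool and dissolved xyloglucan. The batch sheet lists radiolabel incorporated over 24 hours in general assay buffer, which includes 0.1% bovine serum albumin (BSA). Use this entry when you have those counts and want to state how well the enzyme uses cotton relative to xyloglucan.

1. Reassay cotton with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, always using 20 µl per 20 mg. This matters most, because general buffer can hide much of the activity, probably by letting fibres capture enzyme. Expect to need roughly 3%, but verify this, as the evidence is narrow.

2. Put xyloglucan through the same concentrations at the same temperature. A flat response there separates a surface effect from overall stabilisation.

3. Test capture directly at each concentration. Leave enzyme on cotton overnight in a humid container without acceptor, elute with buffer for six hours, and assay on xyloglucan. Divide by the activity of identically treated enzyme kept without cotton. Values rising with BSA point to adsorption.

4. Calculate the donor ratio at the least BSA that nearly maximises cotton activity, and record that amount. Below it, the ratio partly reflects the buffer.

5. Repeat with cotton pretreated in 6 M NaOH, because accessibility limits activity separately. Report both as assay ratios, since neither establishes intrinsic specificity or activity in walls.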